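A microbiologist would naturally assume that any oxidase test passing its controls gives the same answer. Yet two brands of this colour test can disagree on Stenotrophomonas maltophilia, enough to change the species that identification software reports. The cause is unknown.

Sugar analysts similarly trust fucosidase to remove only fucose. A preparation from kidney can also promote the breakdown of fucose-free chains, probably through an enzyme impurity, so fucose is overcounted. Both workers mistake a product's description for its performance.

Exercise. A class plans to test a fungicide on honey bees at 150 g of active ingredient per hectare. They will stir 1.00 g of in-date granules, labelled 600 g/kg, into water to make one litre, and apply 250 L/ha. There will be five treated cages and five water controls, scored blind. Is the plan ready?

Solution. One input is accepted on the manufacturer's word, and no control tests it. Any departure in such an input biases all replicates together. Like the oxidase controls, the water cages can behave perfectly while the product misleads. Granules containing 480 g/kg would deliver only 120 g/ha, flattering the fungicide's safety.

The plan is therefore incomplete, because pesticides can differ from their labels by a quarter or more. Here a direct assay is more useful than a second brand. Analyse three portions against a certified standard and adjust the mass, to 1.25 g in this example. Then measure the solution's concentration and the deposit, and confirm that their product reaches 150 g/ha.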